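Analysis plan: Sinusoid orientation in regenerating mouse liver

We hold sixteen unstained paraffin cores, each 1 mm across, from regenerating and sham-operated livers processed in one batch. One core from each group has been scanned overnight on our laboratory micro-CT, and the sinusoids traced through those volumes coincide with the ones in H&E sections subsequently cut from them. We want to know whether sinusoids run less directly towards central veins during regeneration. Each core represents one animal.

Most people would start by scanning the remaining cores in wax with the existing settings, and that is what we will do.

A different preparation becomes necessary when a laboratory scanner cannot separate liver from paraffin, even with narrow cores, long exposures, drift correction and phase retrieval. Freeze-drying fixed tissue then supplies contrast against air, though it can remove around two-thirds of the volume. Here, sinusoids are already traceable in both groups and agree with histology. Contrast is sufficient, and drying would only add work and distortion.

1. We will code the remaining cores so that the analyst cannot tell their groups, and scan them in random order.
2. We will mount each core rigidly and retain the overnight exposure and geometry. We will record voxel size as effective detector pixel size × R1/(R1 + R2), where R1 is the source-to-sample distance and R2 is the sample-to-detector distance, keeping several voxels across a sinusoid.
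3. We will reconstruct every volume with identical drift correction and phase retrieval settings, so that processing does not create a group difference.
4. We will confirm that sinusoids can be followed through each volume before the core is cut. Any scan blurred by movement will be repeated.
5. We will section each core, stain with H&E and align the slides to the volume by their vessels. Performance in paraffin is inconsistent across laboratories, so anyone adopting this plan should make this check on their own instrument first.
6. We will segment the sinusoids around central veins and measure the angle between each segment and the direction to the nearest central vein. Regions with cracks or damaged edges will be excluded by the same rule throughout.
7. We will calculate one mean angle per animal and report the difference between groups with its confidence interval.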